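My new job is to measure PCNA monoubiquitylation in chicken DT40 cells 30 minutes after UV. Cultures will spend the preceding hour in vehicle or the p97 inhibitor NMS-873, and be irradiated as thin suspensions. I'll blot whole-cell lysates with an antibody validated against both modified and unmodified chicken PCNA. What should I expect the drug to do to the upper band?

Species cross-reactivity would be the usual concern, but the antibody's validation covers it.

What complicates my prediction is that a recycling step stops long before the trigger. Such a block pulls in two directions: finished products last longer, but the parts needed for new ones stay tied up in the backlog. A rapid response is especially exposed to the second effect.

PCNA needs available ubiquitin just after irradiation, when stalled p97 substrates will have been collecting it for an hour. So the upper band could shrink, and I might wrongly give p97 a direct role in activating PCNA's ligase.

In human cells, prior p97 inhibition, like proteasome inhibition, can sharply cut UV-induced ubiquitylation of DDB2, probably through loss of free ubiquitin. The evidence across labs is mixed, and chicken PCNA is a different case, so a weaker band is only my suspicion.

To check, I'll add an arm dosed immediately after UV, and unirradiated cells for all three treatments. I'll measure modified over total PCNA, scale it to unirradiated vehicle, and probe for free ubiquitin. If depletion is at work, pretreatment should lower both, while late dosing may spare the response.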